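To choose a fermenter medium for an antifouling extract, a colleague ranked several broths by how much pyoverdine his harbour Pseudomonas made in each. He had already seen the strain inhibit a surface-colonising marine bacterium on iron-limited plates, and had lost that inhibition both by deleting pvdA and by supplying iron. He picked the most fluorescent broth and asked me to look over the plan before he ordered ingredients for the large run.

A biosynthetic deletion and an iron supplement turn off the same pathway, so their agreement cannot show which dependent product inhibits. A different antimicrobial may vanish along with pyoverdine. If so, his brightest broth could yield an inactive extract.

I asked him to rank the broths again by measured inhibition, spotting extracts on one agar so that indicator sensitivity stays fixed. High pyoverdine with little activity, in any broth or mutant, would undermine fluorescence as his guide.

He also needs to test the pigment alone. That takes C18 capture from filtrate, a water wash, 70% acetonitrile elution, drying and an HPLC purity check. He should bracket culture concentrations in his original assay, with iron-loaded and solvent controls. To see where activity goes, he should extract cells and broth with ethyl acetate, retain both phases, and assay all HPLC fractions through a hold at 100% acetonitrile, with the mutant in parallel.

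Pyoverdine may well be responsible, since exceptions are poorly documented. He should optimise for it only once realistic doses match the inhibition and activity purifies with it.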